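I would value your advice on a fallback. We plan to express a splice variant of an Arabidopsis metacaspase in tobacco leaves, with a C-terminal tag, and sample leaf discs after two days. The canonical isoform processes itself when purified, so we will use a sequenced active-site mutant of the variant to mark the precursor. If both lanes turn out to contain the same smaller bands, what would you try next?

The expectation of a clean precursor has travelled from one isoform in isolation to another inside living tissue. Knocking out an active site abolishes the cuts made by that site, but leaves the protein exposed to every other protease present. Splicing may also alter how readily it cuts itself.

Leaves contain many proteases. If they process your variant, the lanes will be closer than you predict, and you might blame the mutation or conclude that the wild type is inactive too.

I can only suspect this for your enzyme, but it has an animal counterpart. Muscle calpain-3 autolyses rapidly, whereas its splice variant hMp84, in melanoma cells, gives substantial full-length protein and similar fragments with or without an active-site mutation. Other proteases probably do the cutting, and essentially only the wild type harms the cells.

First grind parallel discs directly in denaturing buffer, including an empty-vector sample, to exclude breakdown in the extract and background bands. Next, calculate fragment signal as a share of fragment plus precursor. An unchanged share in the mutant would point to leaf proteases, and a partial fall to both routes. Finally, compare the constructs on a metacaspase substrate, and let that assay decide whether the mutation worked.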